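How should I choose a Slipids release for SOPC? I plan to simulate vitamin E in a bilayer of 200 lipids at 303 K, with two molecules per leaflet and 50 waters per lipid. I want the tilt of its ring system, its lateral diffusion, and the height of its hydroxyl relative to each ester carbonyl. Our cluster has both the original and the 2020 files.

Best answer: Your heights will be measured from landmarks that are themselves predictions of the model. When one region of a model is refitted, the parts attached to it can move, while scores for the whole barely change.

Your landmarks are the esters, right next to the region improved in 2020. In POPC, that update gives better headgroup and glycerol order, but roughly quadruples the sn-1 order error, spuriously splits the hydrogens at that chain's C2 and C3, and brings both esters to one depth. It probably alters how the chains leave the backbone. Area per lipid gives no warning. SOPC has the same backbone, so I suspect, without knowing, that you could lose a real difference between your two heights.

To find out, run pure SOPC with each release, using identical settings and 1.4 nm cutoffs. Calculate order parameters for individual hydrogens, compare each chain separately with whatever NMR data exist, and flag differences above 0.02 within a pair at sn-1 C2 or C3. Then check whether the sn-1 ester lies nearer the bilayer center than sn-2 by more than the block-averaged uncertainty, as structural reasoning says it should.

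Start from the original, and keep it for vitamin E if these checks favor it, as they do in POPC.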